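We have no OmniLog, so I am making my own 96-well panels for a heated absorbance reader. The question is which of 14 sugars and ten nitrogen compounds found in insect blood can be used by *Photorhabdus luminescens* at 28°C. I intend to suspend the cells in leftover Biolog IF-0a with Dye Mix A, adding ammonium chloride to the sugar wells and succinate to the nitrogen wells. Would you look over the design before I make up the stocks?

What stands out is the pairing of *Photorhabdus* with IF-0a. That fluid is reported to suppress its growth and respiration, and the problem would follow it into homemade plates. Your sugar wells also depend on ammonium, although the strains examined so far cannot use inorganic nitrogen. Perfectly usable sugars could stay colorless for either reason.

1. Make a sterile replacement base of M9 salts without ammonium: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Include Dye Mix A at 1×. You need no vitamins at 28°C.
2. For the sugar panel, supply nitrogen as 0.05% w/v Casamino Acids. For the nitrogen panel, leave those out and supply carbon as 20 mM D-mannose.
3. Use your leftover IF-0a for a pilot, since the inhibition rests on limited evidence and its size is unknown. Give both fluids mannose, Casamino Acids and identical amounts of dye and cells. If IF-0a develops less color, the base is implicated. Changing supplements alone cannot reveal this.
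4. In M9, try several Casamino Acids levels with and without mannose. Amino acids also provide carbon, so keep the lowest level that gives strong color with the sugar and little without it. Check the nitrogen mix with glutamine against no nitrogen.
5. Swab 48-hour LB agar colonies into each mix and adjust to 85% transmittance. Bring 0.12 mL of that suspension to 12 mL with the same mix.
6. Dispense 100 µL per well on three replicate plates, including substrate-free controls for both panels.
7. Hold the reader at 28°C and record absorbance near 590 nm every 15 minutes for 48 hours.

Accept a compound only if its curves consistently rise above the matching control. That establishes respiration, and any claim about growth needs a separate measurement.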